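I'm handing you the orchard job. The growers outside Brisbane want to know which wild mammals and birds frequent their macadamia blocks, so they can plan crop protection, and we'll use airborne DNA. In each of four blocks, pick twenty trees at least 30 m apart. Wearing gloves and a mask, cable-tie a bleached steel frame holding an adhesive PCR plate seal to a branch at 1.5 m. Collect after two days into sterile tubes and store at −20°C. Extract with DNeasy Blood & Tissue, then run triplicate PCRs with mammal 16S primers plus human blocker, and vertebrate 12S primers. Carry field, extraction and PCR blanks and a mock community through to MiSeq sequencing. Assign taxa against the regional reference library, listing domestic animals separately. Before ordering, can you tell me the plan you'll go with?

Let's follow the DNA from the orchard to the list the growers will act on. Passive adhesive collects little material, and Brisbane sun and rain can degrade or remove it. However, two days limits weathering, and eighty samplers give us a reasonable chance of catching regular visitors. Will material recovered from glue give clean amplicons, though? Principles cannot settle that. It has been found experimentally that plate seals tend to give multiple off-target bands across kits and primers, even after inhibitor removal, whereas dry cotton does not. The evidence is thin, but every sample depends on this surface.

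I'll order dry sterile cotton gauze, about 7.5 cm square, instead, keeping DNeasy and the remaining workflow. Before paying for libraries, we'll run both PCRs from four collectors on a gel beside a blank and the mock community. Clean bands of the expected size mean we proceed. Multiple bands only in field samples point to the collected material, while a messy mock community points to PCR conditions.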